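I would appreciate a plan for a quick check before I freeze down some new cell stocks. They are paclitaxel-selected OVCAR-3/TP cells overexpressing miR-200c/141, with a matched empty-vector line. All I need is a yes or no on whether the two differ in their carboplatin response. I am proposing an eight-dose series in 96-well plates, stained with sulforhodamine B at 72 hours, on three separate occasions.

Your 72-hour design will do. That exposure misleads when miR-200c or miR-141 is inhibited in ordinary OVCAR-3 cells, where carboplatin resistance is hidden at three days and more than tenfold at five. This is why a claim of unchanged sensitivity calls for 120-hour plates. You are overexpressing these microRNAs in OVCAR-3/TP, where the resistance is visible at both times, and you only need to know whether the lines differ.

Seed the two lines at equal density, for example 5,000 cells per well, and make sure the untreated wells grow throughout the assay. Spread your eight concentrations so that they cover both curves, and include medium-only blanks. After staining, subtract the blank and convert each line's readings to a percentage of its own untreated signal.

For each occasion, fit both curves and calculate IC50(overexpressing)/IC50(vector). Summarize the three ratios as a geometric mean with a confidence interval, stating the exposure time. Once you have a clear shift toward higher doses, record the stocks as carboplatin-resistant at 72 hours and freeze them down.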